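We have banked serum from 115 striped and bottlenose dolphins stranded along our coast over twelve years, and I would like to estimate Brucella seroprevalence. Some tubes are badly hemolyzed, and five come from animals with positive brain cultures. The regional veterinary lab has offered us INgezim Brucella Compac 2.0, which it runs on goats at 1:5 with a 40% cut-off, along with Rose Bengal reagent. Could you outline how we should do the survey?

Most people would keep the goat dilution because a blocking ELISA needs no dolphin conjugate, but that overestimates seroprevalence. Anything hindering the kit's antibody reads as inhibition, and concentrated dolphin serum probably blocks nonspecifically or cross-reacts. Expect roughly one unexposed dolphin in four or five to test positive at 1:5, and several in a hundred at 1:10.

Start at a final dilution of 1:20, using 5 µL serum and 95 µL diluent per well, and keep the 40% cut-off. At 1:40 you risk missing infected animals. Verify the setting as follows.

1. Use your five culture-confirmed animals as positives. Ask aquariums for dozens of sera from dolphins with no wild contact, no compatible clinical history and previous negative serology. Your other strandings cannot establish specificity.
2. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density), and plot both panels at every dilution.
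4. From the dilutions with no false positives, select the one detecting the most confirmed animals.
5. Check it on separate reference sera if you can borrow some, then screen the bank. Give confidence intervals for sensitivity, specificity and seroprevalence.

Do not let a negative Rose Bengal result overrule a positive ELISA. Rose Bengal misses some infected dolphins and will be unusable on your most hemolyzed tubes. Antibodies show only exposure, so confirm infection by culture and PCR, starting with any stored cerebrum and cerebrospinal fluid.

Call 1:20 provisional in your report. It rests on few infected animals and needs independent confirmation, so weak or early responses may be missed. Degraded carcass serum may also behave differently from aquarium samples. If the lab changes kits, titrate again.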